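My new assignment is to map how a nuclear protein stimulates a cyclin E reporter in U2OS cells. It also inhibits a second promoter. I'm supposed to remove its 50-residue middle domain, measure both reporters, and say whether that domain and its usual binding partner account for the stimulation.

Each reading will come from a rebuilt protein, with the middle gone and two formerly separate pieces joined. It reflects how that entire molecule behaves. For one E1A activity, in reporter assays in one cell line, a deletion like this abolishes a function that resides in an intact neighbor. I should allow for that here, even with a good band and normal inhibition. Otherwise I could blame the wrong domain and the wrong partner together.

I'll walk through the middle and both flanks in deletions of 10 to 25 residues, skipping nothing, with wild type and empty vector alongside. Next come tagged truncations from both directions. Can a piece without the middle stimulate, with the same promoter and cell specificity? If so, the middle isn't essential, though I still wouldn't know why a large deletion failed.

For inactive small deletions, especially at domain junctions, I'll put back the same number of residues, scrambled. One promoter might need only spacing and the other the sequence, so both get tested.

The partner's name stays out of my report until that's done.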